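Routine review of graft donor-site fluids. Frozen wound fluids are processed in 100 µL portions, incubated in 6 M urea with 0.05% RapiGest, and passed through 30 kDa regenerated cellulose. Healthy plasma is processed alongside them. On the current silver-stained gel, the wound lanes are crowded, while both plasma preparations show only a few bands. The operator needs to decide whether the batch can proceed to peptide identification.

A sparse lane calls for re-extraction when the sample was filtered in urea alone, which recovers peptides poorly. This batch had RapiGest present before filtration, so that cause is absent. Healthy plasma is also expected to yield several times fewer peptides than wound fluid. Accept the gel and proceed normally.

1. File the preparation record so that later batches can match it. The standard recipe is 100 µL of fluid plus 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with the surfactant, held for 30 minutes at room temperature. It is spun through a rinsed filter for 30 minutes at 14,000 g and pooled with a 100 µL buffer wash.
2. Save the gel image with its loadings, normally 22 µL of filtrate beside 1 µL of unfiltered sample on a 10–20% Tricine gel. Band patterns can only be compared when loadings are known.
3. Add 5 µL of 10% formic acid to 80 µL of each existing filtrate and desalt on StageTips, because urea and salts interfere with the analysis.
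4. Run LC-MS/MS without digestion, so that the peptides keep their natural ends.
5. Search with nonspecific cleavage, since many proteases produced these fragments. Allow methionine oxidation and deamidation, and set the false discovery rate to 1%.
6. Include replicate preparations and injections as usual before calling any peptide absent. Lanes that look alike can still give substantially different lists.
7. Report unique peptide counts for plasma and wound fluid. Describe them as identifications under these conditions, because the procedure does not measure absolute recovery.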